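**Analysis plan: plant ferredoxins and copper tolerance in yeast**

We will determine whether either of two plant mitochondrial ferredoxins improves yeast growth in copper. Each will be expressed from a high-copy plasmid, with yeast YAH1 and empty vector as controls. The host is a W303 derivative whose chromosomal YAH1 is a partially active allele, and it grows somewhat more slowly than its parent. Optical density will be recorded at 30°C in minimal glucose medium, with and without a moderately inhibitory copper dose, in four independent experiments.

We will use the standard comparison with empty vector in the existing host. Such comparisons can miss protection in robust, Hap1-proficient cells, possibly because their ferredoxin supply already exceeds demand. Here the weakened allele makes ferredoxin activity limiting even before copper is added, so that concern does not apply and no second background is needed.

For each culture, we will fit the exponential portion of the curve and calculate growth rate as ln(2)/doubling time. Replicate wells will be averaged within each experiment. The primary outcome will be the construct's rate minus the empty-vector rate in copper, paired by experiment and reported with a 95% confidence interval.

Because a working ferredoxin may also correct the baseline growth defect, we will compare the ratio of treated to untreated growth rates across constructs. Transcript levels will be measured by qRT-PCR and reported alongside the effects.

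If yeast YAH1 improves growth and an expressed plant gene does not, we will report no detectable benefit from that construct. Growth results alone will not be taken as evidence of direct damage by copper.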